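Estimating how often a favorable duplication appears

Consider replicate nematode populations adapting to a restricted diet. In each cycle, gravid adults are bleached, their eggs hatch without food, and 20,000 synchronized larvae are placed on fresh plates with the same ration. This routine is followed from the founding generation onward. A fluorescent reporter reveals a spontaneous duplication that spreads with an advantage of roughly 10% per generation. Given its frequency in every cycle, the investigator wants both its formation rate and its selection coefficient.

First ask whether the model's life cycle matches the culture's. In chemostats, generations overlap, growth follows nutrient concentration, and the population passes through a start-up phase. Wright–Fisher omits these features, and at a 10% advantage it overstates formation rates severalfold.

Here, bleaching removes all parents, and a fixed number of offspring begins every cycle under identical conditions. This is the life cycle that Wright–Fisher describes, so the standard analysis applies.

Count one generation per cycle, and choose an effective population size that allows for unequal reproductive success. Specify the mating system and dominance. In each simulated generation, convert ancestral copies to duplications with probability μ, weight genotypes by fitness, and sample their offspring. Place broad log-uniform priors on μ and the selection coefficient, then infer both jointly for each replicate. Confirm that curves drawn from the posterior resemble the observations, and test sensitivity to other beneficial mutations.

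Report the estimates and credible intervals without rescaling. A chemostat correction has no basis in these populations.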